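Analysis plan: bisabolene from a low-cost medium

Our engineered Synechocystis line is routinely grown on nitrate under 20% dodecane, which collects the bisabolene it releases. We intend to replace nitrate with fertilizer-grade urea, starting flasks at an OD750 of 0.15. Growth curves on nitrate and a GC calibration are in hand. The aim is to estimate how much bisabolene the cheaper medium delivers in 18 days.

Solvent tolerance will be rechecked first, because dodecane that is nearly harmless on nitrate can inhibit dilute urea cultures, costing more product than early trapping saves. On each medium, at equal nitrogen, triplicate flasks will receive dodecane at inoculation, at 72 hours or never. We will divide each overlaid culture's growth by that of its overlay-free control and adopt the timing that recovers the most bisabolene per litre of culture. The 72-hour wait rests on limited evidence from Cyanothece, so we will keep immediate addition if it leaves our line's growth unimpaired.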